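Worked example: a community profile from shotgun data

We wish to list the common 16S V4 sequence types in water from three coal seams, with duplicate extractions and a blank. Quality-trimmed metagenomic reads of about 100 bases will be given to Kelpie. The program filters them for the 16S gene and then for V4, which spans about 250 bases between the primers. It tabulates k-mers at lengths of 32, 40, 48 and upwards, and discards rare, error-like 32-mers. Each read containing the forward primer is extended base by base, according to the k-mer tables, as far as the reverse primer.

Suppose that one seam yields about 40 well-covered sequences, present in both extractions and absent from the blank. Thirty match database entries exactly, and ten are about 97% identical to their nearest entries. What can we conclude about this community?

I want to know first whether these sequences could have been created during assembly. Each 250-base region is built from 100-base reads, and different organisms share stretches of 16S, so an extension might start in one organism and finish in another. A systematic misjoin could appear in both extractions, and the blank would not expose it.

How often would the path really be ambiguous? A 32-mer will often be shared, but the longer tables supply context approaching the length of a read. To defeat them, two sequences must be identical over roughly that distance and differ on both sides. The conserved stretches within V4 are generally shorter and are interspersed with variable positions, so distinct lineages should separate well when coverage is good. Very close relatives with a few widely spaced differences could be confused, but that would alter fine variants without inventing lineages. Thirty exact database matches also suggest that extension is working, since indiscriminate joining would seldom recreate known sequences.

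Could the other ten be sequencing errors? At 97% identity, each differs by seven or eight bases. Random errors would not give the same well-covered differences in two extractions, particularly after rare 32-mers are discarded. That much divergence is also unsurprising in a habitat as incompletely catalogued as a coal seam.

I would conclude that this seam's water contains about 40 common V4 sequence types, thirty already recorded and ten most likely belonging to real relatives of known organisms that the database lacks. Mapping reads and any mates back across those ten is a cheap confirmation before describing them individually. The list covers types abundant enough to assemble and recognisable by the primer sequences, so it is not a full species count, but it meets the stated aim.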